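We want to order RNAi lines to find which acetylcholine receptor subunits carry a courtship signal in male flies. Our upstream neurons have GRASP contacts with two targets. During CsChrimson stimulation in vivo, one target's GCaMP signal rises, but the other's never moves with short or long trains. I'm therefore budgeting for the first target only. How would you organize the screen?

Hold off on excluding the second target, because inhibition can conceal a working pathway whatever train you use. Reimage its dendrites during stimulation after 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, keeping the drugs present. Try 300 µM picrotoxin too, as dosing evidence is limited. The blockers release spontaneous activity, so require stimulus-locked responses that are absent from identically treated no-retinal males. If those appear, screen this target under disinhibition and report its saline result alongside. Otherwise, list it as unresolved. Screen the first target in ordinary saline.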